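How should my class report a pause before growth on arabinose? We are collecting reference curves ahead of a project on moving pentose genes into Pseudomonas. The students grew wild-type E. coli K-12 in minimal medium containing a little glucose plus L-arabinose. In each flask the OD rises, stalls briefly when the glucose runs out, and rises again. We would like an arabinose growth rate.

Fit ln(OD) against time over the second exponential phase alone, using blank-corrected readings. Report that slope as the rate and the pause as the diauxic lag.

Long, scattered lags after a pathway transplant can signal a harmful component, such as araE in xylose-engineered P. taiwanensis. Your wild-type cells are using their own genes, so the usual explanation applies: they need time to induce them after glucose runs out.

Findings on such transplants are mixed, so compare clones with and without araE when you reach the Pseudomonas project.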